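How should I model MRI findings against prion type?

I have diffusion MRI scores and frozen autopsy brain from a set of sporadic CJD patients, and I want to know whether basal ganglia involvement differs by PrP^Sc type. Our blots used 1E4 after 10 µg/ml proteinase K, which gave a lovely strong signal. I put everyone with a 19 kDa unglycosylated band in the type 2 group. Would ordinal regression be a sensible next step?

Best answer: Fix the groups first. With 1E4 and so little enzyme, type 1 and protease-sensitive abnormal PrP can also give 19 kDa, so your patients are still untyped. How often this happens is unknown.

Repeat across 0–100 µg/ml with type 1, type 2 and non-CJD controls. Classify by what persists above 25 µg/ml, usually at 50 or more, where those controls read correctly. Lasting 19 kDa, also seen with 3F4, supports type 2, while a switch to 21 kDa supports type 1. Leave vanishing signals unclassified, then fit your model.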